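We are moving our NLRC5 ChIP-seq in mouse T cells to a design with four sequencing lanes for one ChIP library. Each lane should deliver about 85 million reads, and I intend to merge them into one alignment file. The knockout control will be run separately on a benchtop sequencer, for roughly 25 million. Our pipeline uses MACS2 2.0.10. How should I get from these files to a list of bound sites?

Merged, your lanes make 340 million reads. At that depth, with a shallow control, default calling can lose about half the NLRC5 peaks that smaller subsets reveal, including real ones.

Take five random draws of 30 million reads from the merged file. Call each draw and the whole file against the same knockout at q = 0.05, then compare positions. Check recurring peaks that the whole file misses by ChIP-qPCR against the knockout or in a biological replicate. If they hold up, build your list from the draws. If none are missing, keep all the reads.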